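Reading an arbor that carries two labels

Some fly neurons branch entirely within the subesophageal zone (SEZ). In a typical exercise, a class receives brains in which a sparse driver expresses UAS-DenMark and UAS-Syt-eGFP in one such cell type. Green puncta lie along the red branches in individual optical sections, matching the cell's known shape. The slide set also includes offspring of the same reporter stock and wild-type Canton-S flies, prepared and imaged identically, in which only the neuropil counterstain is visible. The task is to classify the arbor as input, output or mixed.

This arbor should be classified as mixed. DenMark identifies dendritic membrane, Syt-eGFP identifies accumulations of synaptic vesicles, and their presence on the same branches suggests that the cell both receives and sends signals there.

That reasoning can fail when a reporter stock makes green signal of its own. Such staining has been described in the SEZ for this marker pair, although the observation comes from one laboratory and its cause is unknown. With an untested stock, a claim of local output should wait. Here, however, the Canton-S offspring show what the reporter produces in the absence of Gal4, and they have no green signal. The puncta in the experimental brains thus depend on the driver, and discounting them would throw away good evidence.

To complete the exercise, follow each branch through the stack and mark the puncta that lie within it. Work from individual sections, because a projection can superimpose separate fibers. Record whether the two labels intermingle or favor different branches, and report a dendritic arbor that also bears presynaptic sites.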